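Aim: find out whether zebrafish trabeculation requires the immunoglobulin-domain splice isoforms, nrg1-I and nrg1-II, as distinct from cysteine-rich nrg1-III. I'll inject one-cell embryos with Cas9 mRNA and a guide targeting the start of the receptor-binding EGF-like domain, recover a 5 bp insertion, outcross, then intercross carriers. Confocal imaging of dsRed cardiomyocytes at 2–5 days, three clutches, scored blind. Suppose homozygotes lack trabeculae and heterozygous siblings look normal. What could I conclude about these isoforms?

The interpretation depends on which transcripts carry the lesion. Types I and II have an immunoglobulin domain and type III has a cysteine-rich domain, but all three use the same EGF-like domain to bind ErbB receptors. A 5 bp insertion at the start of that domain shifts the reading frame in all of them. Type III could only escape by keeping an intact EGF-like domain, and splicing around the damaged exon would remove part of that domain too.

Normal heterozygotes show that the phenotype is recessive, and blind scoring across three clutches makes it credible, but neither separates the isoforms. Loss of types I and II, loss of type III, or loss of all three together could explain the missing trabeculae.

To separate them, I should target an immunoglobulin-domain exon, confirm that type III transcripts remain intact, and compare with a mutant in the type III-specific exon.

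The present result would indicate that trabeculation requires nrg1, subject to excluding a linked off-target mutation. It would not show that types I and II specifically are required.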